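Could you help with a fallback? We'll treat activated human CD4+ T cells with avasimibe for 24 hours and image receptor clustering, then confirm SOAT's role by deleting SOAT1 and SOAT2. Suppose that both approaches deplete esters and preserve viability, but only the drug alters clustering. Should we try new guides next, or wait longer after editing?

You would have two interventions that achieve the same biochemical change and disagree downstream. That often means one is doing something extra, and strengthening the other won't close the gap.

Avasimibe's known extra in your cells, on modest evidence, is suppression of glucosylceramide synthase. It raises plasma membrane ceramide and lowers hexosylceramide about as strongly as the synthase inhibitor D-PDMP. You could be discarding a truthful knockout.

Measure those two lipids next, in treated and edited cells. Then compare clustering under vehicle, avasimibe, the selective synthase inhibitor eliglustat, and pactimibe, a SOAT inhibitor that spares the synthase, at matched ester depletion. Resemblance to D-PDMP alone proves little because it disturbs other lipid pathways too. If eliglustat reproduces the effect and pactimibe doesn't, aim your new guides at the synthase.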